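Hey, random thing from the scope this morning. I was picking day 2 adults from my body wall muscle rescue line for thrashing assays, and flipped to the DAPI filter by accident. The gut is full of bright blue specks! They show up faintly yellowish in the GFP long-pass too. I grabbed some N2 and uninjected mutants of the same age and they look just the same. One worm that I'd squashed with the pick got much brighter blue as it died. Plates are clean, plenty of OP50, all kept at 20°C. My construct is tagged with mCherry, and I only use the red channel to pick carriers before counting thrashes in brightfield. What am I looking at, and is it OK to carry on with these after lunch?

Those are gut granules, and yes, carry on after lunch. They're normal lysosome-related organelles containing anthranilic acid derivatives that glow blue under UV, and their autofluorescence commonly looks yellowish through a GFP long-pass. The squashed worm showed death fluorescence, a burst of blue as the granules release their contents. Your N2 and uninjected mutants look the same, so your construct isn't responsible.

For this afternoon:

1. Pick carriers by mCherry in the body wall muscle, ignoring any faint red gut background.
2. Leave out any worms that were injured or had a long spell under the DAPI light, since UV affects movement. A brief glance is fine.
3. Give controls similar handling, and let every worm settle in buffer for about a minute before counting.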